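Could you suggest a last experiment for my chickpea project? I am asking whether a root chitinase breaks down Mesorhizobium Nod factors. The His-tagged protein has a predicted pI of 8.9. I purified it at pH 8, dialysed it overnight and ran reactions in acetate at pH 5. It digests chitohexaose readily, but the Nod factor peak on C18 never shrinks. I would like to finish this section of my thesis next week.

The natural first move is to add more of the same enzyme and incubate longer. That retains conditions which can hide Nod factor cleavage even when chitohexaose is digested. Spend the week on a new preparation instead.

Lyse cold in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole at pH 7.5, further from your pI. Wash the nickel resin with 20 mM imidazole and elute with 600 mM, keeping that buffer and pH. Straight away, add one volume of glycerol and neutralise to pH 7.0 with 500 mM sodium acetate, pH 4.0.

That same day, dilute the undialysed enzyme to 0.25 µg/mL in 25 mM potassium phosphate, pH 7.0, containing 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA. Incubate for 12 hours at 37 °C alongside an empty-vector preparation. Extract with butanol, run your column and confirm products by mass spectrometry.

This recipe is established for just one chitinase. If yours stays silent, compare pH 5, 6 and 7, add more enzyme with imidazole-matched controls, and try other Nod factors.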